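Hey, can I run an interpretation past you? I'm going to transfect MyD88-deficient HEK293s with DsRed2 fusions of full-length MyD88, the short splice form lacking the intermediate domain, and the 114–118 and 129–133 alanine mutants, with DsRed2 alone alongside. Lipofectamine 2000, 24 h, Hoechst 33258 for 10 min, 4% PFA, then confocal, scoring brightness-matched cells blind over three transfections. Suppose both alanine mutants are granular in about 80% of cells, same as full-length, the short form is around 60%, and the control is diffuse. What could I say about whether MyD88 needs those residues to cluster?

The tag is what gives me pause. DsRed2 is an obligate tetramer, unlike monomeric mCherry, so every variant comes bundled in fours. Each also keeps its death and TIR domains, which self-associate. Bundling can turn weak contacts into large clusters, especially during overexpression, so it could rescue exactly the defect you're looking for.

The diffuse control only shows that DsRed2 makes no granules without a self-associating partner. Brightness matching and blind scoring make the comparison fair, but they don't remove that extra valency. Nor does the short form reassure me, since losing the whole intermediate domain still leaves 60% of cells granular.

I'd repeat this with a monomeric fluorescent protein or immunostained Flag constructs at low expression, adding an NF-κB reporter if you want to connect clusters to signalling. From the present design, you could say that the 114–118 and 129–133 side chains are dispensable for granules of the DsRed2 fusion, but you couldn't say whether MyD88 itself needs them to cluster.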